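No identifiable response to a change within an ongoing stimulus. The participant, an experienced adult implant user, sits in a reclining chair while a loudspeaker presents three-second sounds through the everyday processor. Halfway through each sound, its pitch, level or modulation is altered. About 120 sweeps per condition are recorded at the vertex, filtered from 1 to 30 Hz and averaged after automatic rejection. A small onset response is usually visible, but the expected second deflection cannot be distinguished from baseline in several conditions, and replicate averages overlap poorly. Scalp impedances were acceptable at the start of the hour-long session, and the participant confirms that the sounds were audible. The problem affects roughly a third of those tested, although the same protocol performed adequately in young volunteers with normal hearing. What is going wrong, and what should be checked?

Most likely, a small change response is buried in noise. Poorly overlapping replicates make the recording inconclusive, and 120 sweeps that suffice in young listeners are often too few for implant users. Check these in order:

- Noise or drowsiness may be excessive. Count accepted sweeps and estimate residual noise by inverting alternate sweeps before averaging. Aim for 250 to 300 in fewer conditions, support the neck, sit the participant more upright with a subtitled film, and recheck impedances at breaks.
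- The change may be imperceptible even though the sound is audible. Run a brief forced-choice test, then use changes well above threshold.
- The processor may be flattening the change. Disable adaptive features where possible, present at about 60 to 65 dB SPL, and make pitch changes cross electrode bands. Streaming removes room and head position effects.
- Implant artifact may obscure the response. Look for activity that follows the stimulus envelope and is largest near the coil. Reference to the opposite mastoid and route leads away from the implant.

The quickest test is one block with an octave change at the start of a session. A reproducible response points to subtle changes or fatigue in the original protocol, while noisy traces point to the recording. If traces are quiet but flat, try direct stimulation and rely on behavioral thresholds if that also fails.

Modulation below full depth often evokes no change response in implant users even when encoded. If only those conditions still fail, consider the 40 Hz steady-state response with direct stimulation, removing the pulse artifacts and confirming a neural delay from its phase.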